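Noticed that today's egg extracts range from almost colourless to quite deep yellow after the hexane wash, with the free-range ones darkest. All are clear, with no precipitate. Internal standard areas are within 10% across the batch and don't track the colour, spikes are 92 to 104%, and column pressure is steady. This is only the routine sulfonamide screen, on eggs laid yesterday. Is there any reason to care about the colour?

No, there is no reason to worry about it. The yellow is almost certainly yolk carotenoids, mainly lutein and zeaxanthin, which vary with diet and are often higher in hens with access to greenery. They are polar enough that a hexane wash removes them only partly.

The concern would be pigment or accompanying fat suppressing the signal or fouling the column, but your consistent internal standards, good recoveries and steady pressure show no sign of either. Report the batch as usual, with no extra clean-up. Next time you need a matrix for spiking, choose a dark-yolked blank egg so that your routine QC covers that end of the range.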